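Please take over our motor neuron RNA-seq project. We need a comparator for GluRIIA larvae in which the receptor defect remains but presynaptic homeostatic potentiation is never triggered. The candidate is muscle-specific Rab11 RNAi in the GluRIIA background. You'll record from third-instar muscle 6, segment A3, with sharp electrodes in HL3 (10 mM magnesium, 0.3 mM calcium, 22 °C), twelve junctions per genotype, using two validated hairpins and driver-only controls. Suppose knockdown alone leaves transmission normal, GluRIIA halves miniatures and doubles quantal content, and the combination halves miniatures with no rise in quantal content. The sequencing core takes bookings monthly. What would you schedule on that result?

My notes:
That result would look like a clean block, and the tempting move is to take the next sequencing slot. But the comparator has to contain motor neurons that never received the homeostatic signal during larval life, whereas I would have measured release in a dissected preparation at 0.3 mM calcium.

Off-target knockdown is unlikely with two validated hairpins agreeing, and twelve junctions should readily separate a doubling from no change. General sickness of the synapse is also a poor explanation, since knockdown alone transmits normally. Miniatures remain halved in the combination, so altered receptor recycling has not simply repaired the original defect.

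The calcium is harder to dismiss. Hemolymph has several times more than this bath, and release depends steeply on it. A synapse can fail to show potentiation in low calcium yet compensate under more physiological conditions. Normal baseline transmission does not exclude that, because the defect might affect only the added release. Nor does restricting the RNAi to muscle put the block upstream of signalling. Rab11 could deliver a cleft or adhesion component that supports potentiated release while the retrograde message still gets out. Those neurons would have been triggered all along, and comparing them with GluRIIA would cancel the very transcripts we want. Nothing in the proposed recordings separates these possibilities.

I would therefore schedule one round of validation and hold the booking until it is read. I'll record the same genotypes at about 1.5 mM calcium, using two-electrode voltage clamp to avoid nonlinear summation, and stain siblings for Bruchpilot to see whether the active zone enhancement typical of GluRIIA still occurs. Restored compensation or persistent remodelling would disqualify the candidate. If both are absent while GluRIIA alone shows them, I'll book, with failed induction well supported though unproven.

Hidden triggering is only a risk, and I can't say it is the likelier outcome, but I'm quite sure it is plausible enough to justify slipping a month.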